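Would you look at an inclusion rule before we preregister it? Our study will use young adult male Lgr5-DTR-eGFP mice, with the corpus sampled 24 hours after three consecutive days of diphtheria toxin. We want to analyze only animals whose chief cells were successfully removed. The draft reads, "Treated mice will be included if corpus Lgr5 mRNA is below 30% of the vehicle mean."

That rule could exclude properly ablated animals. Surviving cells express Lgr5, so both qPCR and in situ signal can persist after chief cells die.

Base inclusion on blinded counts of cells stained for gastric intrinsic factor (GIF). Since laboratories' experiences differ, first compare GIF, H&E and Lgr5 qPCR in three or more mice per arm. Allow qPCR a supporting role only if it agrees, and fix your cutoff from that pilot.

Then write, "Mice will be included when 1 − (GIF+ cells per gland ÷ vehicle mean) exceeds the preset cutoff and H&E confirms chief cell loss."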